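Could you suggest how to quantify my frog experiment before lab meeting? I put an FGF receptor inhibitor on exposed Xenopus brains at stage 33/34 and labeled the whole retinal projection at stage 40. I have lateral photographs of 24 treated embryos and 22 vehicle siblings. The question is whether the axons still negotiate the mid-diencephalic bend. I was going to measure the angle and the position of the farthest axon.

Make your main measurement how much tract survives the bend. Many axons can halt there while their neighbors carry on to the tectum, leaving both of your proposed scores normal.

Code the photographs and locate the bend from control landmarks. Measure across the tract there (W1), then across its widest part farther along (W2), using a fixed search region. Compare W2/W1 between groups, keeping every well-filled brain, even those with tectal labeling. Controls should sit near 1. A drop suggests a partial stall, provided W2 has shrunk and axon tips collect at the bend.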